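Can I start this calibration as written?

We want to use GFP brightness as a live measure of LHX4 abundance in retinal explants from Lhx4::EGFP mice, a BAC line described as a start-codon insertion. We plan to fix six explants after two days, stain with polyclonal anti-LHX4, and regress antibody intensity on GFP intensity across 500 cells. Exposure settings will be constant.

Best answer: Your standard and the signal being calibrated may draw on the same material. That produces consistency without accuracy, much as ancestral sequences inferred from one thinly sampled alignment can all put a mutation on the wrong branch.

The shared material here is the reporter, which includes around 23 residues of LHX4. If your antibody binds those, more GFP means more staining, and the dimmer native signal may be swamped. You could get a beautiful line by plotting GFP against itself, and wrongly decide that it measures LHX4.

So don't start yet, because a start-codon description doesn't guarantee a reporter free of native epitopes. Examine single confocal planes beside nontransgenic tissue, watching for cytoplasmic staining that mirrors GFP. Sequence the junction and compare the retained residues with your immunogen, then stain other cells expressing the fusion. If it is recognised, calibrate with an antibody against a region that the fusion doesn't contain.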